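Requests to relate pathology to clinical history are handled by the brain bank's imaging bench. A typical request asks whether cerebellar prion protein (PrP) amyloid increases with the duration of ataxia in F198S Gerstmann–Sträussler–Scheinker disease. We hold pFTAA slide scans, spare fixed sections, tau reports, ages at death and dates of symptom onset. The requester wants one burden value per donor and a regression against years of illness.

Establish what the scans measure before fitting anything. In this tissue, pFTAA and HS-84 can skip the PrP amyloid core and label a border that is probably amyloid-β (Aβ). A regression on fluorescent area could then describe differences in Aβ, creating or hiding a trend with duration. A negative tau report does not remove this risk.

1. Stain consecutive sections with thioflavin S, pFTAA, a mid-region PrP antibody and an Aβ antibody. Together they distinguish amyloid structure from protein identity. Antibodies to the ends of PrP miss cores.
2. Omit formic acid retrieval on dye slides, because it can disrupt amyloid. Run known pFTAA-positive tissue alongside them, so that dark cores cannot be blamed on failed staining.
3. Mark cores using thioflavin S and PrP before viewing pFTAA, then grade cores and borders separately. This is the decisive step, because selecting plaques by pFTAA brightness conceals what it misses.
4. Inspect Aβ in each donor, and double label fluorescent borders. An Aβ-negative core can have a positive border even without freestanding Aβ plaques.
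5. Measure with thioflavin S unless pFTAA reproduces the marked cores. Good labelling of A117V plaques does not carry over to F198S.
6. Trim Aβ borders from the masks using both immunostains, because thioflavin S binds Aβ too. Whole plaques can cover roughly twenty times the core area, so loose outlines matter.
7. Compute 100 × confirmed core area / sampled tissue area, and regress that value on duration. List total PrP-immunopositive area separately, since it includes nonamyloid deposits.

Keep the comparison images with the analysis. Support for this dye behaviour is qualitative and narrow, and borders may be absent in some donors, so your own sections must settle whether the old scans are usable.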